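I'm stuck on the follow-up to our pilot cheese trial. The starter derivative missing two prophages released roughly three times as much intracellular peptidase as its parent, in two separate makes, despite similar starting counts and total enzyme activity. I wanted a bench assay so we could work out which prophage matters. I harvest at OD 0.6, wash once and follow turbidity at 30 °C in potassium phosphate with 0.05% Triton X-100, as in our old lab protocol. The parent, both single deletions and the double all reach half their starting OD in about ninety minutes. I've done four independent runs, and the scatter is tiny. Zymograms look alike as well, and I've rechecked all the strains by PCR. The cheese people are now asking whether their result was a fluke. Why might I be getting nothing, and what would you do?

The likeliest problem is the Triton, and I would first try leaving it out and warming the assay to 37 °C. Triton disrupts the membrane and unleashes the major autolysin, AcmA, so all four strains clear at a rate set by machinery they share. Any difference in how readily they start lysing in cheese is bypassed. Warming helps because plain buffer at 30 °C can give too little lysis to show a gap. Your tight scatter shows only that the forced lysis is reproducible, and zymograms show which hydrolases can work after renaturation, so neither contradicts the trial. I would tell the cheese people that a threefold effect in two makes is worth believing provisionally, and that your assay has not yet tested it.

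The next possibility is that the difference needs cheese conditions. Exponential cells in phosphate have not experienced cooking, acid, salt or prolonged starvation, any of which could bring out a prophage effect. The third is that the derivative becomes leaky, releasing peptidase with little loss of turbidity, in which case OD is the wrong readout.

You can separate these in one experiment with the parent and double deletion. Split your usual cells into phosphate with and without Triton, each at 30 and 37 °C. Also grow both strains to stationary phase, put them through the make's temperature profile, and suspend them in 50 mM citrate at pH 5.2 with about 4% NaCl. Follow the phosphate samples for 48 hours, reading every 15 minutes at first, and the salted ones for two weeks at both 30 °C and ripening temperature. Use three independent cultures, and measure OD and supernatant peptidase as a fraction of the total in disrupted cells, with the trial's substrate.

A gap only in plain phosphate, at either temperature, implicates Triton and suggests a membrane-related change without proving it. A gap only in the cheese-like treatment points to physiology, and extra release without extra clearing suggests leakage. Then run all four strains in whichever condition reproduces the cheese ranking, bearing in mind that both deletions may be needed. Confirm the assignment by restoring the prophage, since strain construction can introduce other mutations, and check it in cheese, where an effect in warm buffer need not hold.

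If no buffer separates them, go to cheese slurry or miniature cheeses with all four. That is slower, but it would identify the relevant prophage and provide an independent repeat of the trial.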